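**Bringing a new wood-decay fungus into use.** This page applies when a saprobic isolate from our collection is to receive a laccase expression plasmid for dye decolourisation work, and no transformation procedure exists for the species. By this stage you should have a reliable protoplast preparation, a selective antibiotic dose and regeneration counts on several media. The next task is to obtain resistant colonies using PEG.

Most people reach for standard sorbitol buffer or their best regeneration sugar, but either can give almost no transformants.

1. Prepare matching buffers and PEG solutions with mannitol, sorbitol and sucrose, because the sugar can decide success.
2. Test each at 20%, 40% and 60% PEG4000 in triplicate, since unsuitable PEG conceals a good sugar.
3. Keep protoplasts, DNA and plating medium constant so that counts are comparable.
4. Adopt whichever gives the most transformants. Limited evidence favours 200 g/L mannitol in Ilyonectria, but elsewhere it is only a candidate.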